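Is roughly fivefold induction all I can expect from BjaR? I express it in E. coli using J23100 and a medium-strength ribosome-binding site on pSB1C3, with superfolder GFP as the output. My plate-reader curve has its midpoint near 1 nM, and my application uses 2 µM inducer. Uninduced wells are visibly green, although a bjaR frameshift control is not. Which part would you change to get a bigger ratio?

Swap the ribosome-binding site on bjaR for B0033, which nominally gives 1% of the translation of B0034. Also make a weaker version with a poor non-canonical start codon, and keep GFP translation strong throughout.

A medium site sounds moderate, but with your promoter and copy number it can still supply a huge surplus. That surplus activates without ligand, which fits your frameshift control. It can also lower induced signal, possibly by competing for resources, though that explanation is unproven. Very weak translation may cut leak severalfold or more while raising the plateau. Weakening GFP instead would dim both states.

You will lose some sensitivity, so repeat the whole titration with the original alongside. Fit Hill curves to background-corrected fluorescence per optical density. For 95% response, you need a concentration of at least EC50 × 19^(1/h), where EC50 is the midpoint and h is the Hill coefficient. With h near 1, your dose tolerates an EC50 of about 100 nM.

Stop weakening when that margin runs out or the ratio stops improving, and distrust ratios whose baseline matches autofluorescence.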